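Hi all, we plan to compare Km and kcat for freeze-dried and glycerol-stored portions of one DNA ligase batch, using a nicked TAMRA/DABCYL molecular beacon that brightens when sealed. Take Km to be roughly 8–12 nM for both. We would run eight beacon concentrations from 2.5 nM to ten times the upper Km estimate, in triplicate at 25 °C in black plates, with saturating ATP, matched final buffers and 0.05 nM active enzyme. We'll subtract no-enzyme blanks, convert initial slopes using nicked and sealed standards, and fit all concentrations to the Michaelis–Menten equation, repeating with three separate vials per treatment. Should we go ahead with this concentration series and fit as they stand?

The top concentration is ten times 12 nM, or 120 nM. For a Km of 8–12 nM, the series runs from about 17–24% of Vmax to about 91–94%, which brackets Km and constrains the plateau well. Enzyme at 0.05 nM is only 2% of the lowest substrate concentration, so binding barely depletes free beacon and the ordinary Michaelis–Menten equation applies to the initial slopes.

The next question is whether a sealed molecule gives the same signal in every well. Wells with more beacon contain more absorbing dye, which could suppress fluorescence and mimic saturation. Taking TAMRA's extinction coefficient as roughly 100,000 per molar per centimetre, 120 nM gives an absorbance of about 0.012 over a centimetre, and less over the depth of a well. DABCYL adds little at these wavelengths, so attenuation is around one percent, too small to distort the fit appreciably. Collisional quenching between separate beacons is also negligible at nanomolar concentrations. Background from unsealed beacon does rise across the series, but the blanks and the nicked and sealed standards account for it.

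The two enzyme preparations could also bring different things into the assay. Carried-over glycerol or salts could alter ligation or hairpin stability, but the final buffers are matched. Differences in initial adenylation should not persist through repeated turnover with saturating ATP. Inactive protein produced by freeze-drying would lower an apparent kcat based on total protein, but the stated concentration is active enzyme, so the comparison concerns the molecules that still work. Using one batch removes purification differences, and three vials per treatment capture variation between vials.

None of these effects poses a material risk to the comparison of Km and kcat. Go ahead with the 2.5–120 nM series and the fit as planned.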